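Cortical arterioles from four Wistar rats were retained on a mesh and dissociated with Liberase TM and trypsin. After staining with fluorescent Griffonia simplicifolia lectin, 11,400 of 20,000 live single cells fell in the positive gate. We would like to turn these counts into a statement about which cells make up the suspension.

The digest releases both lining and muscle cells, and the gate counts whichever bind lectin. Mouse brain practice suggests endothelium, but in this rat preparation smooth muscle binds and CD31-positive endothelium does not. Hence 100 × 11,400 / 20,000 = 57% is presumptive smooth muscle.

Excluding endothelial and myeloid cells refines this to:

Smooth muscle (%) = 100 × lectin-positive, CD31-negative, CD11b-negative cells / live singlets.

The binding premise has not held in every lab, so test it by co-staining for CD31. Substantial double staining invalidates the lectin-only estimate.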